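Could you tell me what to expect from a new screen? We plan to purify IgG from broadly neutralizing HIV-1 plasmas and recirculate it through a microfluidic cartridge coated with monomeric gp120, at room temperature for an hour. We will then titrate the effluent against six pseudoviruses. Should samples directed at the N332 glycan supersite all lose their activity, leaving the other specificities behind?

Your cartridge displays one detached component, while your readout involves the complete structure. Material outside a binding site can add contacts or steady its shape, so keeping the site alone doesn't guarantee keeping the binding. Immunologists meet this when they trim a peptide close to its MHC-binding core and T cells respond less, possibly because the lost flanks stabilised its binding.

Your gp120 likewise includes the N332 region without its trimer setting. I would expect some N332 samples to lose activity, but suspect that others will pass through and be credited to another site. With conventional plasma adsorption, the resistant share can approach half. Some labs see little of this, and I can't give a figure for a cartridge. Nor is the cause settled, since differences in glycans could also explain it.

An active effluent therefore won't rule out N332. Reserve some starting IgG from every sample and titrate it against existing single and double supersite glycan knockouts, in four or more backgrounds spanning subtypes. The doubles matter because these antibodies can use a neighbouring glycan. Compare the two methods sample by sample, and trust consistent knockout losses where they disagree.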